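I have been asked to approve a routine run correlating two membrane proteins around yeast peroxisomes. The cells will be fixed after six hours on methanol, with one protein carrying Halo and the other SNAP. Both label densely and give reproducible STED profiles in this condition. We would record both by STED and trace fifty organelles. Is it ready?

Organelle movement between channels is the obvious worry, but these cells are fixed.

What makes me pause is that a correlation depends on signal quality as well as arrangement. If much of either profile is random, the coefficient shrinks. A scarce receptor can break into isolated STED dots, probably through chance detection, and seem unrelated to its neighbour. In that case I would give Halo and STED to the membrane marker and record the receptor confocally with GFP.

But that trouble requires a thinly sampled channel, and both of mine are densely labelled and reproducible. These are the conditions in which dual STED works, and going confocal would only discard resolution. I will approve the run as written: two STED channels, one contour per organelle, and the distribution of Pearson's r.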